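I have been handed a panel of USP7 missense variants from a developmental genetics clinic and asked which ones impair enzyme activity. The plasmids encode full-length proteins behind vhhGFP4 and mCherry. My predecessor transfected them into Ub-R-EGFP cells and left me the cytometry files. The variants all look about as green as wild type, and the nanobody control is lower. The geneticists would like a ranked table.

What would a variant with no activity look like here? I cannot tell, because there is no catalytically dead fusion. Dead USP7 on this high-affinity nanobody can preserve nearly as much reporter as active USP7, so beating the nanobody control proves little. I could end up calling a null variant normal.

I need a looser tether so that brightness depends on ubiquitin removal. I will put R35Q into vhhGFP4 and first test wild type, a catalytic cysteine mutant and no enzyme. If the dead version still glows strongly, I will use E103Q in its place. The approach rests on truncated enzymes, so I must see clear separation with full-length USP7 before recloning the panel.

Expression may vary too. I will bin cells logarithmically by mCherry, fit mean green against mean red with a four-parameter logistic, and find the red level, M, that reaches a green threshold set from untransfected cells. Each variant's score will be M(wild type)/M(variant).

My table must also warn that tethering bypasses substrate recognition, so a normal score cannot establish that a variant is harmless.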